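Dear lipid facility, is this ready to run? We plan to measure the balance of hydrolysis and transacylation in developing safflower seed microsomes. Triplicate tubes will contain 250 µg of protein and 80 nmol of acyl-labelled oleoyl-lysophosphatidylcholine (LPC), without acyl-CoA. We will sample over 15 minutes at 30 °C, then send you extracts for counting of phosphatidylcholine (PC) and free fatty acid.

Thank you. Your design rests on one forceful setting, and processes often deliver less of a product once pushed beyond a moderate level. Heating certain surfactant vesicles to help a drug enter actually lowers loading, probably by draining the gradient that draws it in.

Your forceful setting is the LPC dose. These membranes carry about 14 nmol/mg, or 3.5 nmol per tube, and you would add over twenty times that. A large excess can make fatty acid the main product in place of PC. The evidence is slight, with no known threshold or explanation, but you risk wrongly calling hydrolysis dominant.

Please send membranes first, so that we can measure their LPC, and then add that amount or slightly less, probably about 3 nmol per tube. If counts are low, raise the specific activity. We will also count diacylglycerol, which probably derives from new PC and belongs in the transacylation total. Finally, multiply the stock specific activity by added/(added + endogenous) LPC, or your amounts will be about twofold too low.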